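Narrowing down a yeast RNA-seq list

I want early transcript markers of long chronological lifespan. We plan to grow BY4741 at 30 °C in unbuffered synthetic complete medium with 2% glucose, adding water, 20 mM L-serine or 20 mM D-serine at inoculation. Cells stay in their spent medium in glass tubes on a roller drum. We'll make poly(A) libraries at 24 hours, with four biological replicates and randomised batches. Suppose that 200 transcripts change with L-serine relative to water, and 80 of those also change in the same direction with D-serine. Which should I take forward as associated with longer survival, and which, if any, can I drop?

The tempting move is to subtract the 80 shared transcripts and keep the 120 specific to L-serine. That works only if L-serine extends survival in your tubes and D-serine doesn't, and nothing you describe measures either. Replication and randomised batches should give you credible expression differences, but they can't supply that link.

Could the shared changes just be osmotic? An extra 20 mM solute is small beside roughly 110 mM glucose, so I doubt that explains much. Growth delay is more plausible, since D-serine can inhibit yeast and those cultures might be at a different stage after 24 hours. But slower growth can itself alter survival, so it wouldn't make the overlap disposable.

The bigger issue is that yeast can metabolise both isomers. Cha1 deaminates L-serine and Dsd1 deaminates D-serine, each yielding pyruvate and ammonia. Your cells age in unbuffered spent glucose medium, where low pH and acetic acid are major causes of death. Consuming a substantial part of a 20 mM supplement could shift that acid burden, so both isomers might prolong survival through a common route. I can't tell whether enough D-serine would be consumed, but if it were, the shared 80 could contain your best markers, while many of the other 120 might merely report L-serine handling. Some of those 120 may also have just missed significance with D-serine.

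I would keep all 200, labelled as shared or apparently L-specific, and follow colony-forming survival in all three arms using the same cultures you sample for RNA. Record the medium pH at that sampling too. If both isomers extend survival, prioritise the 80; if only L-serine does, prioritise transcripts that differ directly between L and D; if L-serine doesn't, neither set qualifies. I'm unsure which outcome you'll get, but confident that overlap alone justifies dropping none.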